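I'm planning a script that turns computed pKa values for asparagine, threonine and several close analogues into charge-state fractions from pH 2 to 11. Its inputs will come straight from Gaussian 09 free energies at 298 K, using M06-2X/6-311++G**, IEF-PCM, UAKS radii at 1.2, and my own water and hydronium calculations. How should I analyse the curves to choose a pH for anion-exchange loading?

Your curves will depend exponentially on absolute energies from a cavity model, with no measurement anchoring them. In such models some of the solute's charge seeps into the region assigned to solvent. It does so unequally on the two sides of an ionization, which can bias the equilibrium.

Here the important equilibrium is between zwitterion and anion. Your settings can place amino acid pKa values about two units too high, with that seepage the probable contributor. You would then underestimate the anion-to-zwitterion ratio a hundredfold, and choose a needlessly alkaline buffer.

Improve the inputs first by using D-PCM with explicit escaped-charge compensation. This apparently removes upward bias, and takes roughly half a unit to a unit off the root-mean-square error. D-PCM alone won't do it. Set `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Stay with 6-311++G**, and use these settings for water and hydronium too.

Even then, have the script draw bands, shifting carboxyl values by a little over one unit each way and amino values by nearly two. Use those bands to choose a range of loading pH values to try on the column.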